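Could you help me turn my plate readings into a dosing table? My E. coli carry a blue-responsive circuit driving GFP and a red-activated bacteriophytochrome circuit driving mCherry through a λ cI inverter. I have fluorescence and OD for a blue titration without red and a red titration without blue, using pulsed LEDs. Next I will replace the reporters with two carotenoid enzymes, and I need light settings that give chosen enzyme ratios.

Hold off on combining those curves. Your entire blue titration was collected with cI high, because the inverter makes the most repressor when its output is off. cI can lower expression from a circuit with no designed cI target, so adding red may raise GFP, although ribosome competition predicts a fall. Your ratios would then be wrong.

1. Mark the expected cI level beside every planned setting.
2. Read both reporters over a full red-by-blue grid, including zeros. Calculate average intensity as peak intensity times fraction of time on. Sample around 1–2 µW/cm² of red, and check whether strong blue activates mCherry.
3. At each inducing blue level, divide background-corrected GFP/OD with red by that without red. Above one suggests repressor-associated suppression, below one suggests burden, and near one could mean independence or cancellation.
4. Repeat with the red sensor lacking its inverter. If the dependence disappears, the inverter is implicated.

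Build the table from the grid. Evidence for this effect comes from one strain, and enzymes may cost more than reporters, so recheck your chosen settings after the swap.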